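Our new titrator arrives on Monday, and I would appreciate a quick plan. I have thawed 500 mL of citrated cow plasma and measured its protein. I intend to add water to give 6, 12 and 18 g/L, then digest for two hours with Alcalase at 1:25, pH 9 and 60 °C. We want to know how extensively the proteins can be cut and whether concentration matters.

Dialyse before making that series. Otherwise, small plasma solutes may cut measured cleavage by roughly a third even at 6 g/L and mimic a concentration effect.

Save some untreated plasma. Put the rest in 14 kDa tubing in cold distilled water, changing the bath until conductivity settles near 1 µS/cm. Repeat the protein assay, because the concentration will change, and dose from that result. Run both stocks at 6 and 18 g/L, comparing level and trend. This also checks the expected loss, which rests on limited evidence.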